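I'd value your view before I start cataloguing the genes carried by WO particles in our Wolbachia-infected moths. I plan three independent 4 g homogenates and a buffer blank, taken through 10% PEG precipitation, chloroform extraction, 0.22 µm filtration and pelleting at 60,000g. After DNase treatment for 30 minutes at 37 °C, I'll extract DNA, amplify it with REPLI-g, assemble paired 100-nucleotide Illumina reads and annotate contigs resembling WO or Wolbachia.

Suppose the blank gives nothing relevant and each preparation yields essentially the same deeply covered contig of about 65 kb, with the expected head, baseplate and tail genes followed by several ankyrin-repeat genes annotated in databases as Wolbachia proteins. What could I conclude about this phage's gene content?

Your preparation selects for DNA inside capsids. Chloroform disrupts membranes, the filter removes most remaining cells, and DNase digests exposed DNA, so what reaches REPLI-g should be strongly enriched for whatever the phage packages. A little Wolbachia chromosome may survive, but it should give shallow coverage scattered across the genome.

The thing I'd think about is whether those ankyrin genes could be bacterial neighbours joined to the phage during amplification or assembly. REPLI-g does make chimeras, but they arise at largely random positions, and any one junction is usually outnumbered by correct reads. Three independent reactions are very unlikely to make the same false join dominant. What about the assembler running from the integrated prophage into its chromosomal flank? That could be reproducible, but the flank would come from residual bacterial DNA, so coverage should fall sharply at the boundary. To mimic your result, that particular stretch would have to be about as abundant as the packaged DNA in all three preparations. With essentially the same contig deeply covered each time, and a clean blank, I don't find that a persuasive explanation.

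Nor does the database label argue against a phage origin. WO resides in the Wolbachia chromosome as a prophage, so its genes are routinely deposited as Wolbachia proteins. And 65 kb is a perfectly reasonable amount of DNA for a tailed phage to hold.

So you could conclude that WO particles from these moths carry a genome of about 65 kb that includes the ankyrin-repeat genes as well as the head, baseplate and tail modules. I would catalogue them all as phage-borne and show the coverage plots alongside the gene map. Ankyrin repeats suggest protein binding, possibly to host proteins, but what these particular genes do would be a separate study.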